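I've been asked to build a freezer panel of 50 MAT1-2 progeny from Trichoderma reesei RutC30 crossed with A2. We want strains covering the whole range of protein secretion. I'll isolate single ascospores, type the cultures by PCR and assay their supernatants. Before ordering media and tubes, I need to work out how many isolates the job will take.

My instinct is to write down 100, since meiosis gives each mating type half the spores. But I can only freeze what I recover, and for these two parents that is about one MAT1-2 in four. A hundred isolates would leave me with roughly 25, halfway to the target.

Could I fix that by taking the small, slow colonies too? I should take them anyway, but the shortage is there even when every germinating ascospore is collected. I also remember that MAT1-2 is called favoured among high producers. That describes a rise from a low starting point, and it is still the rarer type in the top third. In any case, my panel must span all secretion levels, so I need the frequency for the whole population.

The reason for the shortage hasn't been worked out. Lethal damage inherited from RutC30 is one guess, and a natural mismatch between the lineages is another. My order is the same under either.

First, I divide the target by the fraction: 50/0.25 = 200 viable isolates. That only reaches 50 on average, so I would fall short nearly half the time.

Second, I add room for chance. For about 95% assurance I want 0.25N − 1.645 × √(N × 0.25 × 0.75) to reach 50. At N = 245, that is about 61 minus 11, which just does it, assuming my cross repeats the usual fraction.

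Third, I plate enough spores to get that many living cultures, since spores that never grow don't count. I'll clear each plate of germlings without choosing by appearance.

Fourth, I type the isolates with both parents as controls, and do so before any secretion ranking. The running tally will tell me whether I need more plates.

I'm ordering supplies for 250 viable isolates.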